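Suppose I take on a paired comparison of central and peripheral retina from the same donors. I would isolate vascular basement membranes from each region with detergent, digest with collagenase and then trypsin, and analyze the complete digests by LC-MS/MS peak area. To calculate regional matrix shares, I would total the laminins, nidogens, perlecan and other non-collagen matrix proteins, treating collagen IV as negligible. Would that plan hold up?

These data arise from whatever identifiable peptides both enzymes leave behind, and in whole digests of retinal vascular membranes, collagen IV is still a leading contributor. Pairing the regions does not change that. Its chains can supply an eighth to a fifth of matrix signal, so omitting them would inflate every other share and could hide a regional difference. Even that signal may understate collagen content. I will keep the complete digests, establish each region's collagen IV share and chain ratio in a pilot, and include it in every matrix total.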